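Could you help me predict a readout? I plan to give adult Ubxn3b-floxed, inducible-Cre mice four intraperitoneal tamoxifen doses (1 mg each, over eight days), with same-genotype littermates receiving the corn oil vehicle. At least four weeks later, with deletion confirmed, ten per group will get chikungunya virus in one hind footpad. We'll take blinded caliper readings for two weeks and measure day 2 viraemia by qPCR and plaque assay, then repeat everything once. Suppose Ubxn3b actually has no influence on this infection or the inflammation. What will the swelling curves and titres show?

The two groups should give overlapping swelling curves and similar titres, in both runs. Assuming a C57BL/6 background and a usual inoculum, expect a modest rise in foot size around days 2 to 3, a larger peak around days 6 to 7, and a return towards baseline by day 14. Day 2 viraemia should be near its peak in both groups, with genome copies well above plaque counts because much of the viral RNA is not in infectious particles. Individual titres may differ severalfold, but neither group should be consistently higher.

The one asymmetry to consider is that only the knockouts receive tamoxifen, which can affect immune cells and oestrogen signalling. To separate the curves, it would have to exert a substantial effect a month after the last dose. Tamoxifen and its active metabolites have half-lives of roughly hours to a day in mice, so even with slow release from the oil, four weeks should leave very little of a modest 4 mg course. That interval also allows circulating neutrophils and monocytes to be replaced several times, and transient marrow effects of the drug or Cre activation to settle. Any response to the oil itself is shared by both groups.

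With matched littermates and blinded readings, what remains is ordinary variation between animals. An isolated time point may differ by chance, but you should not see a reproducible gap in swelling or viraemia.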